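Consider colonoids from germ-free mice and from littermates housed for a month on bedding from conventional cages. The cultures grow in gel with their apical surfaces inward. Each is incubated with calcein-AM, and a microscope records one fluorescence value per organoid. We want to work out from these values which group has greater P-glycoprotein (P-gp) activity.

The customary reading equates brighter with less efflux, overlooking how fluorescence arises. Intracellular calcein-AM is hydrolyzed, pumped out, or lost passively, with rate constants h, p, and d. Only hydrolysis yields signal, so brightness follows h/(h + p + d).

Colonization can induce carboxylesterases strongly alongside P-gp. Whenever h grows proportionally more than p + d, brightness rises despite increased pumping. Exported dye also stays in the lumen. Brightness therefore cannot rank the groups.

This model is untested here, so check lysate hydrolysis. Compare tariquidar-sensitive, two-way transport across monolayers using digoxin, which removes h from the problem.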